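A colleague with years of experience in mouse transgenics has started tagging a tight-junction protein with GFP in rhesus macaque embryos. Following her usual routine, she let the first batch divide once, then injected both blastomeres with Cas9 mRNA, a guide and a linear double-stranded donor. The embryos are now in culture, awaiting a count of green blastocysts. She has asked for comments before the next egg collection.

She should inject the next batch as zygotes, once two pronuclei appear. The benefit of waiting in mice does not carry over to cynomolgus macaques, where knock-in falls sharply at two cells and further at four, despite the approach of genome activation. That evidence is narrow and rhesus may differ, but later injection should have to beat zygotes injected alongside it. For further gains, she should suppress competing end joining by adding CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each, giving sibling embryos control guides.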